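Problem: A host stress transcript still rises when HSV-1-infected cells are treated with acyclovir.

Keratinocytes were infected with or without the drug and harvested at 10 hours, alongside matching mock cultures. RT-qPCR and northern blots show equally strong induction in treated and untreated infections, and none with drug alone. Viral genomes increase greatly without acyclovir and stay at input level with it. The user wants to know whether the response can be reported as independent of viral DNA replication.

Report that induction does not require viral genome replication in these cells at this time point. No additional viruses are needed for that conclusion.

Inhibitor experiments become hard to interpret when the response disappears. Blocking the polymerase leaves fewer templates and therefore much less viral RNA, so a response that needs abundant viral expression can seem to need replication. In that event, you would test a nonreplicating virus that still transcribes heavily, such as an ICP4 mutant, and compare total viral RNA using spike-ins.

Here the transcript rises fully under the drug, so there is no loss to explain. Genomes stayed at input level, which verifies that the block worked. The drug-only control excludes induction by acyclovir itself, and two assays agree on the response. Whatever viral expression remained was enough, if any was needed.

Present the genome measurements beside the host transcript data, including both mock controls. Keep the claim to replication, since this experiment does not identify which part of infection supplies the trigger.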